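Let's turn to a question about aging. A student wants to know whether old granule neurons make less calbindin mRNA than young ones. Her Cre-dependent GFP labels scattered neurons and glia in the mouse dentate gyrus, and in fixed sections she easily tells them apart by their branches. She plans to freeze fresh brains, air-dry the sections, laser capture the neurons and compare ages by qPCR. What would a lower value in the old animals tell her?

She could report an effect of aging that really reflects more captured glia. Soluble GFP vanishes as unfixed sections air-dry, leaving her guessing which cells to take. She should label sparsely with ChR2-YFP or eNpHR3.0-YFP. These familiar optogenetic tools tether the fluorophore to a multipass membrane protein, so cell bodies and dendrites remain visible after drying, ethanol and xylene. An unfixed rehearsal will check this on her microscope. Had she needed only cell bodies, she should first have tried her existing GFP, embedding fresh and keeping sections frozen until rapid dehydration.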